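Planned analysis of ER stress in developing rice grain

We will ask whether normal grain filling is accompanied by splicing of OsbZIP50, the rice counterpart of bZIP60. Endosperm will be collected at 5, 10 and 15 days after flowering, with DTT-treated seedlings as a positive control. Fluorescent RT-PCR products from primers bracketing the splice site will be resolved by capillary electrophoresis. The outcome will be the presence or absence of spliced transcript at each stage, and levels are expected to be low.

Presence will be judged against a measured background. In the Arabidopsis bZIP60 assay, genomic DNA alone gives a faint peak of the spliced size, so simply seeing a peak can produce a false positive. This is not established for rice, but the controls cost only a few wells and will be included.

We will prepare fresh rice genomic DNA and amplify it in replicate, at an input matching the unspliced template in the endosperm reactions. These replicates and a reaction without template will share the samples' cycling conditions and capillary run. Should the template-free reaction contain the peak, we will clean the workspace, replace the reagents and repeat the plate.

For each run, we will calculate the mean genomic signal at the spliced position and add three standard deviations. Endosperm signals will be compared with this value before any correction. A sample with no peak needs no adjustment and will count as negative, provided the DTT control works.

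Stages with peaks above the cutoff will be scored as showing splicing, and those below it will be recorded as "not detected above background."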